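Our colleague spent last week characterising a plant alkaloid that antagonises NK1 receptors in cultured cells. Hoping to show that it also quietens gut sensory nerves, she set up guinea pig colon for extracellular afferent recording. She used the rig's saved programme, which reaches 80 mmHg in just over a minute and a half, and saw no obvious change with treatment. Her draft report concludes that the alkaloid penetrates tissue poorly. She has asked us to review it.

A quick ramp is the usual test of afferent sensitivity, but it can miss drugs that interrupt substance P signalling. In mice, even an established NK1 antagonist has no measurable effect on it. The peptide's share, around a third of the response, emerges with long, strong distension. Her recordings therefore cannot establish poor penetration.

We recommend suppressing contractions with 10 µM atropine and 10 µM nifedipine, then piloting a pump rate that reaches 120 mmHg in about 10 minutes. The mouse setting of 1 mL/h will probably need increasing. At the chosen rate, she should obtain two matching ramps to 40 mmHg, begin treatment, and deliver one ramp to 120 mmHg with the drug still present. Firing above rest should be expressed as a percentage of the peak increase in the second mild ramp.

Separate alkaloid, vehicle and 10 µM aprepitant groups should be compared by curve area, with compliance checked. The mouse evidence is thin and may not transfer to guinea pigs, so aprepitant must lower firing before she interprets another negative result.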